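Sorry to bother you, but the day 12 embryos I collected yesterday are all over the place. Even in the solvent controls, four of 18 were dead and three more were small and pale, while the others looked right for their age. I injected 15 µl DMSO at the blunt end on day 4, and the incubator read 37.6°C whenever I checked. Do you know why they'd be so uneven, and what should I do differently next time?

My best bet is the DMSO, especially if the eggs stood blunt end up afterwards. Fifteen microlitres, if neat, can injure a day 4 embryo, which floats close beneath the air cell in an upright egg. Even a few minutes there may do harm, and unequal waits could give just this mixture of dead, stunted and normal. Next time, seal each egg and lay it on its side before starting the next, then incubate horizontally. How much this helps is uncertain, so also use 5 µl or less, made up to 50 µl with warm sterile saline. If your compound precipitates, try a more concentrated stock in 2 to 3 µl of neat DMSO, or sterile corn oil.

The next possibility is injection damage or infection. Candle first and inject only embryos with healthy vessels, since some of yours may already have been failing. Wipe the shell with 70% ethanol, keep the needle within 3 mm of the surface so it stays above the membrane, seal with tape and return each egg within 15 minutes.

Incubation and egg quality come third. Your 37.6°C is right, but the display won't reveal cold corners, so check several positions with a separate thermometer. Keep humidity near 55%, use eggs under a week old, spread treatments across the trays and keep turning them, as poor turning also stunts growth.

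If you still have the dead embryos or photographs, stage them. Deaths around days 4 to 5 point to the solvent or needle, cloudy or smelly contents suggest infection, and losses clustered in one place implicate the incubator. One or two deaths in 18 would be ordinary, but seven affected is enough to act on.

Before using more compound, run about ten eggs each as uninjected, saline, 15 µl DMSO and the reduced amount, laying them all down at once and candling the next day and then every other day. Losses only with DMSO implicate the solvent, losses with saline too suggest technique, and if uninjected eggs also suffer, try another incubator or supplier. If the 15 µl group now does well, time upright may have been the trouble.

Keep yesterday's data, including the small embryos, but treat it as a pilot, because solvent damage could mask or exaggerate a treatment effect.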